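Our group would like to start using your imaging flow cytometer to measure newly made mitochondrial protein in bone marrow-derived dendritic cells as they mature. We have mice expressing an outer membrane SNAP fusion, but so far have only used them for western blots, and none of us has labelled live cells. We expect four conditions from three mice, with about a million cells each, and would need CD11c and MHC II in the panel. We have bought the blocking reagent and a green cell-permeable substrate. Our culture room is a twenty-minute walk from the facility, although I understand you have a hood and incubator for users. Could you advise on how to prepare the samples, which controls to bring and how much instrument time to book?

Please do the blocking and labelling in our hood and incubator, so the walk doesn't interrupt your timing. Bring the cells the day before if possible, since handling can itself mature them. I suggest a one-mouse pilot first.

Block with 10 µM reagent for 30 minutes at 37°C, wash three times, and culture for about four hours, keeping this interval identical across conditions. Label with 5 µM green substrate for 30 minutes and wash three times in cold buffer.

Mitophagy continues during the usual 30-minute dye washout in warm medium, so fast turnover can look like low synthesis. Whether this matters in dendritic cells is uncertain, so pilot 0, 30 and 60 minute washouts in immature and mature cells, with and without 20 nM bafilomycin A to slow lysosomal loss. Keep the usual washout if background-subtracted signal is stable. Otherwise omit it, or use the shortest that clears background.

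Harvest gently, then apply a fixable viability dye, Fc block and antibodies on ice. CD11c-APC and MHC II-BV421 with a near-infrared viability dye should work, subject to checking our laser configuration. Fix in 2% formaldehyde for 15 minutes, wash, filter and resuspend each sample in 50 µl, as dilute samples run slowly.

Bring unstained cells, single stains, labelled SNAP-negative cells, an unblocked sample for total protein and one labelled immediately after blocking for background. Cycloheximide during recovery confirms that the signal requires synthesis. Grow extra cells for these.

Book three hours for the pilot and four for the twelve samples plus controls, aiming for 5,000 to 10,000 focused single CD11c-positive cells each, at 60× if available. If the pilot signal is weak, extend recovery to six or eight hours.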